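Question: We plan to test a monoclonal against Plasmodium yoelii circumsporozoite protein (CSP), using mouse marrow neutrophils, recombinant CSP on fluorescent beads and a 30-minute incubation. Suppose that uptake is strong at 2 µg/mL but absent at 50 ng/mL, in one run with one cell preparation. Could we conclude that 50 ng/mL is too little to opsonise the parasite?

Best answer: You needn't blame sluggish neutrophils, since the same cells would have responded at the higher dose.

The weak point is that an isolated protein represents a whole surface. Parts removed from an assembly can lose supporting contacts or shape, and so bind poorly. Some HIV-neutralising antibodies, for instance, are barely captured by a lone envelope subunit, possibly because they prefer the assembled envelope.

Your beads may likewise lack the close CSP packing that probably helps antibodies recruit neutrophils, so you could be dismissing an effective dose.

With potent human anti-CSP IgG1, bead activity largely vanishes below 100 ng/mL, yet live sporozoites are readily engulfed at 5 ng/mL. For your mouse system that is only grounds for suspicion. Settle it on live parasites, with six fivefold dilutions starting at 125 ng/mL and a no-antibody control. Uptake above that control at 25 or 5 ng/mL would show that the beads had understated your antibody.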